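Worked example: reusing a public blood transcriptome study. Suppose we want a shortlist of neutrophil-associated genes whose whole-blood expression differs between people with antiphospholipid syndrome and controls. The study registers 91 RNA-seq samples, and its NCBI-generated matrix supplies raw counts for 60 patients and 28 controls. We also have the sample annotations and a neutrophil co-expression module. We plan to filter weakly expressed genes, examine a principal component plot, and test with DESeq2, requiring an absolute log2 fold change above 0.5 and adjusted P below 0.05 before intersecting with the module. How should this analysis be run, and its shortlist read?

The matrix contains 88 samples, three fewer than were registered. NCBI's pipeline can omit samples that fail its processing criteria, so a small gap is unsurprising. Even if all three were controls, having 28 instead of 31 would widen standard errors by only roughly 3 to 4%. We record the missing accessions, match annotations to columns by accession, and proceed.

We keep genes with, say, at least ten counts in 28 samples, then inspect a principal component plot of variance-stabilised values for outliers and batch structure. DESeq2 receives the raw counts, with controls as the reference and any relevant recorded covariates in the design. We retain genes with adjusted P below 0.05 and absolute log2 fold change above 0.5, about 1.4-fold, and intersect them with the module, reporting each gene's direction and effect size.

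The result is the shortlist we wanted: neutrophil-associated genes whose whole-blood expression differs between these patients and controls. A difference may reflect neutrophil abundance, expression per cell, or both, and each qualifies under the question asked.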